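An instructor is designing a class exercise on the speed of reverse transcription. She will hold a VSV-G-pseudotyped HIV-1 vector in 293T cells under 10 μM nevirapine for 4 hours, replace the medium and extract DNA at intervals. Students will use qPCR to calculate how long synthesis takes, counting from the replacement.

**1. Why could their answers mislead?**

Although nevirapine binds reversibly, synthesis remains suppressed after this treatment ends, for unknown reasons. Students would count stalled time as synthesis time.

**2. What should she measure first?**

She should quantify late cDNA 0, 2 and 4 hours after either one medium change or several washes, alongside untreated and continuously treated cultures.

**3. What decides whether the exercise can proceed?**

The onset of the rise decides it, since particle decay may reduce yield regardless. She should adopt a removal procedure only if cDNA climbs promptly afterward.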